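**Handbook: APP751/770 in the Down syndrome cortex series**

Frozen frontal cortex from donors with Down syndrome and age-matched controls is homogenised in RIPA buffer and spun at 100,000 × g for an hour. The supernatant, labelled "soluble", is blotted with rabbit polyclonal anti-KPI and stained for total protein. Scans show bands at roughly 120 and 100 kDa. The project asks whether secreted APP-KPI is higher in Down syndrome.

RIPA contains detergent, so this "soluble" fraction retains full-length APP despite the spin. Anti-KPI alone therefore cannot establish secretion.

1. Co-probe pooled extract on a 7.5% gel with anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels, running rabbit anti-sAPPβ in parallel. Anti-KPI can detect a band near 100 kDa, possibly immature APP or APLP2, that both cleavage antibodies miss.
2. Select the KPI band overlapping the upper sAPPα band, because the lower sAPPα band derives from KPI-free APP695.
3. Fit a fixed-size box to that band, ending at the intensity minimum above the 100 kDa band and keeping background regions off both. Log the lower band as unidentified, since adding it could distort the comparison.
4. Normalise to total protein and report "APP-KPI immunoreactivity", because full-length and cleaved forms overlap.
5. Assess secreted forms from the upper band of each cleavage-specific antibody, since these require a cleaved end.

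Repeat the assignment for each new antiserum. The extra band is documented for only one, in a few extracts.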